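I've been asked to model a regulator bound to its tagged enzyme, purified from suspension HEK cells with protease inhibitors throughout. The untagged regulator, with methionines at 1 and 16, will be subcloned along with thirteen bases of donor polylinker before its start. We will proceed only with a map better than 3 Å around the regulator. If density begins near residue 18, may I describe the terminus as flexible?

Poor resolution would be the usual objection, but our cutoff deals with that. What bothers me is inferring a protein's extent from its gene when borrowed sequence precedes it. Such additions can shorten the product, probably by diverting initiation, and averaging leaves the same blank for absent residues as for moving ones.

The polylinker might favour methionine 16, and the tagged enzyme could collect the result. I'd then be assigning motion to fifteen residues that don't exist in my sample.

So I can't say flexible yet. On limited evidence, a leftover leader can yield a mostly truncated regulator that gives a good structure but no longer regulates. I'll reclone without those bases, preserving residue two, and build a control beginning at 16. My regulator should migrate as a single band about 1.7 kDa above it. I'll compare their ligand responses too, and settle any ambiguous band by N-terminal sequencing before writing anything about mobility.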